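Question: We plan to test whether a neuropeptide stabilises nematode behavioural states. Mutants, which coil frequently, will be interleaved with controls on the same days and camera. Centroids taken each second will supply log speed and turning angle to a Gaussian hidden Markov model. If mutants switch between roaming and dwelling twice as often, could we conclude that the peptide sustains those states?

Best answer: Most people would worry about batch effects, but interleaving covers that. I would question the distribution imposed on every frame, because whatever a model forbids tends to resurface in its fitted parameters. In neutron reflection, forcing one structure on isotopically different films can distort the fitted surface layer, possibly because the isotopes change what assembles underneath.

Your Gaussian effectively forbids outliers, even on a log scale, so they resurface as switches. If coiling jolts the centroid, mutants could appear unstable despite having normal bouts. You couldn't yet draw that conclusion.

Refit with Student's t emissions, using five degrees of freedom, a covariance shared between states, and the same small, fixed switching probability for both strains. Use a reversal flag in place of turning angle, which is erratic at low speed, and add acceleration, whose coupling to speed marks dwelling. Then count switches across several penalty settings. A real difference should persist, and its transitions should not simply coincide with coils.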